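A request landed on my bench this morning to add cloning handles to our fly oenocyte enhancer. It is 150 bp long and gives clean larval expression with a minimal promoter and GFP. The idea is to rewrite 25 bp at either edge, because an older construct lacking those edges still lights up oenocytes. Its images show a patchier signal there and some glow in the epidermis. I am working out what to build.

I should test the rewritten edges before anyone relies on them, altering left, right and both at constant length, beside the three corresponding deletions. The old construct cannot vouch for this design. Its spacing and junctions differ, and the epidermal glow suggests that it works by looser rules. A center that functions bare could shut off completely between handles.

I will put everything into one landing site, with the specific 150 bp version as my benchmark, and record oenocytes apart from other tissues. An inverted center goes in too.

If the handles kill expression, I want several independent, marker-positive lines confirming it beside the benchmark. Then I will try different replacement DNA and partial native trims. Should either edge silence alone, bad luck with a new repressor site looks less plausible.

To understand a failure, I would test halves and block mutants of the center for competing activities, then retest those changes at full length. I know of too little evidence to predict the outcome, so the native edges stay in our working stock meanwhile.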